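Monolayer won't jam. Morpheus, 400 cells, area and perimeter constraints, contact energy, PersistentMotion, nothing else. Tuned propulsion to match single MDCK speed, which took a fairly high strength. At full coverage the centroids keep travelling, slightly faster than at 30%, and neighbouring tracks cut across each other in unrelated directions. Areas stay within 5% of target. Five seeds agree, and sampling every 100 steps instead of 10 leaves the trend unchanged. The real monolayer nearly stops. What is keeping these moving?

My best bet is that the cells are fragmenting. Strong propulsion can overwhelm the terms holding a Potts cell together, and you have no connectivity constraint. The area constraint counts a cell's pixels wherever they are, so areas can look fine while the pieces slip through neighbours. That would explain crossing tracks and the slight speed-up, since intact, crowded cells generally have to move with or around each other. Every seed would share the artefact, and sampling less often wouldn't remove it.

Check by plotting a few cells individually by ID at full coverage, and count connected components per cell, allowing for periodic boundaries. Then work through these in order:

1. If cells are in pieces, add ConnectivityConstraint and rerun from 30% to full coverage, changing nothing else. If the speed-up disappears or reverses along with the fragmentation, treat it as an artefact. Then, if needed, reduce propulsion relative to the perimeter and contact terms. Keep cell-cell contact energy positive, since negative values reward extra interface. Recheck isolated cells too, because the constraint rejects moves and your speed calibration may change.
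2. If they are intact but long or ragged, the target perimeter or temperature is probably too high. Lower the target towards that of a compact cell and strengthen the constraint. Measure that perimeter in Morpheus, since lattice perimeters don't map directly onto the vertex model's jamming threshold of 3.81.
3. If they are compact and still exchanging neighbours, propulsion is simply keeping the sheet fluid. Set it to zero at full coverage and confirm that mean squared displacement plateaus, lowering the temperature if it doesn't. Then raise propulsion until rearrangements begin, and work below that value.

You may not need high strength to match MDCK speed. Unless something else fixes the duration of a Monte Carlo step, you can use gentler propulsion, assign fewer seconds per step, and rescale the persistence decay time accordingly.

If intact cells still won't arrest with realistic single-cell behaviour, let propulsion fall with contact or local density. Real MDCK cells keep dividing after confluence, becoming smaller and less motile, and your model includes neither change. Add that only after excluding fragmentation, or it could hide the artefact.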